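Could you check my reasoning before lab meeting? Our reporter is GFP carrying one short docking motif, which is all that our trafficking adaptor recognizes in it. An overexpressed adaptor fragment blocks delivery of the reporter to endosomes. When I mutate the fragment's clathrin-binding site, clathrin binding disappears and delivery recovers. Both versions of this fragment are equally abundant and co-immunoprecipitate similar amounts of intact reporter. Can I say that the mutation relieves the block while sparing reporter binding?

Yes, you can. A pull-down with an intact partner can mislead when the proteins touch at two sites, because either contact may hold the complex together after the other fails. Your reporter offers just one docking motif, so its recovery already tests the contact in question. You need no deletion constructs.

Present the reporter and clathrin blots with their inputs and negative control, next to the delivery measurements. Report that the mutation preserves reporter association while removing clathrin binding and inhibition, which supports a role for clathrin binding in the block.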